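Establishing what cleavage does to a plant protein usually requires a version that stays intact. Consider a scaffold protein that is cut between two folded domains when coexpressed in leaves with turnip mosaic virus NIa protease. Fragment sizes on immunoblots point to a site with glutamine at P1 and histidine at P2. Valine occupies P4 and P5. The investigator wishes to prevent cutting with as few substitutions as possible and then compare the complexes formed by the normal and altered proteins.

A mutant should be evaluated as a new substrate. The customary change of P1 glutamine to alanine removes one preferred residue but introduces a good P1′ residue. Where P5 is valine, the enzyme can probably bind one position upstream and cut after the original P2. The supposedly protected protein then continues to yield fragments of apparently normal size.

Begin by writing the mutated region from P8 to P3′. Displace the cut by one and two residues in both directions, and mark every register with valine at P4 and alanine, serine, glycine or threonine at P1′, whatever occupies P1. Asparagine at P6 or a basic P2 strengthens the suspicion. If nothing is marked, start with the single substitution. If the upstream register is marked, as in this scaffold, replace both P2 and P1 with alanine and repeat the scan.

Verify the design by exposing wild-type, single and double mutants, tagged at each end, to active and inactive protease. Resistance means that fragments are absent. This test matters because the remedy rests on one protein and one protease, and the shifted cut is unmapped. Enzymes with other preferences, including tobacco etch virus protease, require their own scanning rules.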